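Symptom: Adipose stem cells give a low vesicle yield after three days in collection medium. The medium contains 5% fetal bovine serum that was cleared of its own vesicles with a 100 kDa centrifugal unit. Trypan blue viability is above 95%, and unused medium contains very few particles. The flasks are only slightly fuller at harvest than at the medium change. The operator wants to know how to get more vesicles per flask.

The likely cause is stalled growth, which trypan blue cannot detect. The membrane removes most serum protein, including growth factors, and doubling the serum may not compensate.

Deplete by precipitation instead. Combine four volumes of serum with one of sterile 50% w/v polyethylene glycol 6000. Hold overnight at 4°C, spin for 30 minutes at 1,500 × g, and use the sterile-filtered supernatant at 5%. Expect similar particle clearance with roughly fourfold more protein remaining. Validation is limited, so compare three-day cell counts against 4% untreated serum, which matches the dilution.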